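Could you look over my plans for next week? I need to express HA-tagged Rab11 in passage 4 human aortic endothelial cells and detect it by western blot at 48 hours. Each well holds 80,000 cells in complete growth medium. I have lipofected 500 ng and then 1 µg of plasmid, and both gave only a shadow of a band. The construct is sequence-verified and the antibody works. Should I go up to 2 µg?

Go down to 200 ng, or 2.5 µg per million cells. These cells probably sense plasmid as foreign and suppress it through TBK1/IKKε, so more DNA helps unreliably.

Keep your complete medium, and add the TBK1/IKKε inhibitor MRT67307 to 5 µM just before the complexes. Rinse at 4 hours and **replenish the inhibitor**, since that short exposure alone does not work. Wash it out at about 24 hours and lyse at 48 hours. Expect around four to five times more protein, and verify this against a well transfected without the drug.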